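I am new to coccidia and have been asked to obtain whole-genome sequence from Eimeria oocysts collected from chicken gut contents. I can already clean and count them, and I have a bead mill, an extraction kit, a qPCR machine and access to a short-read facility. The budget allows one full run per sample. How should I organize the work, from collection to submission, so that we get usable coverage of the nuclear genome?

Build about five weeks of storage into your calendar, because this is likely to matter most. Prompt extraction feels safest, yet freshly cleaned oocysts can produce libraries with hardly any parasite sequence. Host and bacterial DNA probably persists through cleaning and then breaks down slowly. Storage can raise nuclear depth by a factor of several tens, with most of the improvement arriving long after sporulation is complete.

On collection day, clean the oocysts and put them in 2% potassium dichromate, agitated at about 21°C. Look for roughly 90% sporulation on day three, and then continue under the same conditions. Keep them out of the freezer, which would be expected to preserve the contaminants. Stopping in the third week may sacrifice about a third of your coverage. There is no need to hurry on account of mitochondria and apicoplasts, which together contribute only around 6% of a sporulated oocyst's DNA.

The evidence for this schedule is narrow, and neither the best duration nor the effect of refrigeration is known. Use your qPCR machine to measure parasite nuclear copies per nanogram in small weekly extracts, and commit the batch when that number stops climbing.

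At that point, rinse out the dichromate and consider bleaching as an additional cleanup, without counting on it to shorten the wait. Disrupt the oocysts with 0.5 mm glass beads, trying three 30-second bursts first, and extract. A million sporulated oocysts contain about 0.5 µg, so a much higher yield points to contamination. A drop in total yield over the weeks can be good news.

Ask the facility for a shallow pilot, then estimate depth as reads × trimmed read length × fraction mapping to the nuclear genome ÷ genome size, about 53 Mb for E. tenella. If no pilot is possible, allow 15 million reads for roughly 9×. When the data arrive, check how much mapped and identify what did not.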